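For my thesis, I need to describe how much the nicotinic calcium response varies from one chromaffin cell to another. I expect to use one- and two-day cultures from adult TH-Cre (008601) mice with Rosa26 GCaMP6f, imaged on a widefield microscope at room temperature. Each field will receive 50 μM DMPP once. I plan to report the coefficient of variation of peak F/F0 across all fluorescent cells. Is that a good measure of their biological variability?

F/F0 removes differences in expression only when the indicator accounts for most of a cell's resting light. Cellular autofluorescence survives ordinary background subtraction, and that may matter in your line. TH-Cre labels chromaffin cultures unevenly, and the dimmest cells give DMPP peaks seven to eight times smaller than bright cells on much the same time course. Pooling them will enlarge your coefficient of variation, but how much of that spread reflects calcium remains unresolved.

Measure variability in Sox10-Cre (Jax 25807) cultures instead. You will sample a fully labeled population whose responses are consistently large, about fifteen times baseline.

For TH-Cre data, sort cells by resting brightness under the same acquisition settings, and present each group's size, amplitudes and kinetics. To interpret the gap, stimulate both in one dish, add ionomycin with high calcium, and subtract reporter-negative cell fluorescence from all values. A much smaller maximum in dim cells, with a similar peak-to-maximum fraction, suggests weak expression.

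Base the thesis estimate on Sox10-Cre cells, and present the TH-Cre groups separately.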